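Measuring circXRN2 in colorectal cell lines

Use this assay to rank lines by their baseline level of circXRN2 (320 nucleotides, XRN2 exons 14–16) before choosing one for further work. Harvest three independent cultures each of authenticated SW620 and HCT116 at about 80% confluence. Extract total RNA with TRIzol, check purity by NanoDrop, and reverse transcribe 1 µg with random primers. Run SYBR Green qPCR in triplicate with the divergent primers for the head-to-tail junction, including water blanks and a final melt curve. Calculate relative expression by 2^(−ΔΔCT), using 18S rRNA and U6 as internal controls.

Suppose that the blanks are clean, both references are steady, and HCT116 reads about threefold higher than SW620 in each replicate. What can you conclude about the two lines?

Let's start with what RT-qPCR was built for, which is linear RNA. It assumes that each molecule gives roughly one cDNA copy of the target, and that the amplicon identifies the molecule we care about. A circle gives us reason to check both assumptions.

With only 320 nucleotides and no end to fall off, our template can let reverse transcriptase go round more than once, producing several junction copies per molecule. That would matter if we wanted absolute copy numbers or a circle-to-linear ratio. But we are comparing the same circle, with the same enzyme, priming and RNA input, so the multiplier should cancel. To explain our result, the enzyme would have to make three times as many laps on HCT116 RNA in every preparation, and we have no reason to expect that.

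Next, does the junction signal really mean a circle? Divergent primers point away from each other on ordinary XRN2 mRNA and genomic DNA, so neither should amplify. Template switching, trans-splicing or a tandem exon duplication could create a linear copy of the junction, and water blanks wouldn't reveal it. However, if the lines really had equal amounts of circle, such products would have to supply at least two-thirds of the HCT116 signal. These events are usually rare, and nothing here points to them. Sequencing the product and checking RNase R resistance belong in the follow-up characterisation, but the ranking needn't wait for them.

So we have a reproducible difference of about 1.6 cycles against two steady references. Provided the melt curve shows the same single product in both, we can conclude that HCT116 has roughly threefold more circXRN2 than SW620, relative to those references, under these culture conditions. We can take HCT116 forward as the higher-expressing line and treat SW620 as the lower.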